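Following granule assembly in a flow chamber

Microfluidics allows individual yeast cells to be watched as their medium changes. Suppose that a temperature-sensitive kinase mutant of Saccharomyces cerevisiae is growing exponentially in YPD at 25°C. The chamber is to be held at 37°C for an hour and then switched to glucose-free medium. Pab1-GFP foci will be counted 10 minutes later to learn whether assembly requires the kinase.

The temperature program must first be validated with wild-type cells. An hour at 37°C is itself enough to inhibit these granules, and tracking single cells does nothing to distinguish that inhibition from loss of the kinase.

In separate runs, expose wild type to 37°C for 0, 10 and 60 minutes. Record foci 10 and 30 minutes after the medium switch, leaving one channel supplied with glucose. It remains an open question whether heated cells catch up. Since normal granules start dissolving by half an hour, the proper standard is the unheated run at 10 minutes.

A full response justifies keeping the program, and a late response may justify later imaging. A persistently weak one calls for less heat. Either perfuse prewarmed 37°C medium for just 10 minutes, which may not disable every allele, or place the gene under a tetracycline-repressible promoter and apply 10 μM doxycycline for 2.5 hours.

Assign the kinase a role only after confirming that its activity or abundance falls and that identically treated wild type assembles granules.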